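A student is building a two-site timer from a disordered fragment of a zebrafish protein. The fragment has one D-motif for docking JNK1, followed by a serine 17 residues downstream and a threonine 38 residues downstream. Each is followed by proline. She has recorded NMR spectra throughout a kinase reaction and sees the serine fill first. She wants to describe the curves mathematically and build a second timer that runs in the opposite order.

The nearer site is also the serine, so these curves cannot separate distance from sequence.

Start with how the signal arises. With steady kinase activity and independent, unsaturated reactions, a constant fraction of each unmodified site reacts per unit time. Occupancy obeys dp/dt = k(1 − p), giving p(t) = 1 − exp(−kt).

Tethering suggests that proximity sets k. However, about 13 to 43 residues downstream of a JNK1 D-motif, distance contributes little. The rate depends mainly on the acceptor, with serine faster than threonine, and on its flanks. Bringing the threonine closer should therefore achieve little.

Now define r = k_fast/k_slow. The early site reaches 90% when exp(−k_fast × t) = 0.1, so late-site occupancy is then 1 − 0.1^(1/r). That is 68% for r = 2 and 21% for r = 10. The late site reaches 95% at about 3/k_slow. The fraction of molecules modified at the fast site first is k_fast/(k_fast + k_slow), or r/(1 + r).

The procedure follows.

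1. Keep both sites in that downstream range. Upstream sites react very slowly and may never finish.
2. Match the flanks, which can outweigh acceptor identity, and retain both prolines.
3. Make two constructs that differ only by exchanging serine and threonine.
4. Assign NMR peaks with single alanine mutants, fit each k, and confirm that both sites approach completion.
5. Measure r in both constructs, since serine has no fixed advantage.
6. Test independence by looking for lags and for altered rates in the alanine mutants.
7. If reversal fails, equalise the flanks further or exchange acceptors together with their flanks.

The evidence comes mainly from c-JUN, other labs' results are mixed, and clean reversal with matched flanks remains an inference. Check this fragment by separately swapping segments, moving the D-motif and exchanging acceptors.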